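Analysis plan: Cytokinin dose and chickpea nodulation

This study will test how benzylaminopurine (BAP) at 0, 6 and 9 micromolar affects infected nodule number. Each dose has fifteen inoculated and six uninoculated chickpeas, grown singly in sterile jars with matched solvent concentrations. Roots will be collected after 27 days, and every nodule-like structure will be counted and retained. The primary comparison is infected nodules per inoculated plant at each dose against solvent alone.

A quick tally of pink interiors could make an inhibitory dose appear neutral or beneficial. Mature BAP-induced chickpea pseudonodules can be pink and have peripheral vascular bundles while lacking rhizobia. Neither feature will therefore define infection.

Structures will be sampled randomly within each plant, irrespective of colour. Central sections, 100 micrometres thick in 3% agarose, will be stained with 0.05% toluidine blue at pH 4.4. Inoculated solvent plants and uninoculated BAP plants will provide positive and negative staining references, while uninoculated solvent plants will monitor contamination.

A positive score requires large central cells with dark purple contents. A negative score requires several sections containing only smaller cells with unstained interiors. Wall staining will be disregarded, and decayed structures will be reported as unscorable.

The outcome for each plant will be total structures × infected fraction of its sample. Fractions will never be transferred between doses.

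Because evidence for pink pseudonodules is sparse, we will record colour in the negative references. Misclassification rates under combined BAP and inoculation are unknown, and our conclusions will not extend to nitrogen fixation.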